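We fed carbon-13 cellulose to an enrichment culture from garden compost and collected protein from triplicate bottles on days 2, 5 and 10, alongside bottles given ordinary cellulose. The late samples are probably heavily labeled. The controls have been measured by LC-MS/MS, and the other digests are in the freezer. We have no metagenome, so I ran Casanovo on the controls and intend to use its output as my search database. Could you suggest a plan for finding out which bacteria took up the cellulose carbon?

Keep only predictions scoring above 0.99, and apply that filter before you search. Raw output can hold around ten wrong sequences for each right one, including variants with the mass of a real peptide but a few different residues. These were fitted to your own spectra, so they can beat both the true sequence and the decoys. The label then goes to the wrong bacterium or to none, and deleting the match afterward does not bring back the right one. Removing these competitors can gain more correct labeled peptides than the cutoff costs.

1. Predict from the controls and any samples with up to 5% carbon-13. Expect sequencing to fail at 25% and above. Before measuring heavily labeled digests, mix them 1:1 with unlabeled peptides to provide reference identifications.
2. Pool the predictions across runs and apply the cutoff.
3. Search them as intact peptides, with cleavage disabled, at a 1% false discovery rate. Quantify incorporation with MetaProSIP.
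4. Rebuild the database and repeat the whole search at other cutoffs, such as 0.95 and 0.995. Choose the one yielding the most labeled peptides that appear in at least two samples and match reference proteins of plausible compost organisms. Inspect spectra that change assignment, since trimming an old hit list reveals only losses.
5. Add tryptic peptides from an absent organism to the database. Estimate the false discovery proportion as E(1 + 1/r)/(T + E), where E and T count identified foreign and target peptides and r is the database's foreign-to-target ratio. Aim for about 1%. This misses nearly correct variants, so also track the fraction matching no reference.
6. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides per taxon. Run similarity searches on labeled peptides with missing or surprising assignments.

The 0.99 starting point rests on limited evidence from simple communities with Casanovo 3.5 and MS-GF+, so let step 4 decide. Rare members may still escape detection.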